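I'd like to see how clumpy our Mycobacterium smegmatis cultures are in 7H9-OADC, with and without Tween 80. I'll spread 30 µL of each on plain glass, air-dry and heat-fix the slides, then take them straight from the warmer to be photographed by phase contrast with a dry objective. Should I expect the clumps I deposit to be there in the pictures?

A deposit resting lightly on a surface raises the question of whether it will move before you look. Flow can rearrange such material, as when molten agar poured over a plate apparently drags antimicrobial peptides into streaks far from their source. With mycobacterial broth smears, staining liquids remove much of a heat-fixed deposit, which is why UV-C is used after heating to make the medium's albumin hold the cells.

That loss requires liquid to pass over the slide. Yours go directly from warmer to microscope, with no stain, rinse, mountant or oil, so nothing is there to carry the clumps off. Expect them to lie where they dried, with no need for UV-C, but compare one slide with a wet mount, since dried medium can obscure clumps and drying can draw cells together.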